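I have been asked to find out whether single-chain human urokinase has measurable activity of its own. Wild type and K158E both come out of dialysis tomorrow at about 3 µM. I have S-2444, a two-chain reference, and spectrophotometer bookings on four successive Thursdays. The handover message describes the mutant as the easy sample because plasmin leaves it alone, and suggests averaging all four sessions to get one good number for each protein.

Averaging only works if the samples stay the same all month. I am looking for a few tenths of a percent of full activity at most, so even one percent conversion would dominate. Does the mutation rule that out? It stops plasmin, but urokinase apparently can still cut after the glutamate and create the usual active N terminus, even at 4 °C. Both tubes need equal protection.

The decisive step is therefore tomorrow's: both proteins go straight into PBS, pH 7.4, with 10 mM benzamidine. I will also take a fresh baseline that day.

The inhibitor would depress my readings, so each session starts with size exclusion of one aliquot into benzamidine-free buffer. If I need to concentrate, I will do it before the column, while the protein is protected. Then I will immediately assay 100 nM protein against 50 µM substrate at 37 °C, including a blank and the reference. Nothing from the column gets saved for next week.

Full-length two-chain enzyme will travel with the zymogen, so I need gels every time. Reduced bands at roughly 36 and 24 kDa mean activation, whereas nonreduced bands at roughly 38 and 20 kDa mean the nonactivating cut at Lys135/Lys136.

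I will convert each blank-corrected rate v to an apparent active fraction using f = v / [kcat × E × S / (KM + S)], with E as total enzyme and S as substrate. The reference should give kcat around 8.5 per second and KM around 44 µM. If fresh protein gives only background, my answer is an upper limit.

I cannot assume benzamidine holds for a month. If f plotted by date climbs beyond replicate error, I will purify again, whatever the gels show. Support for the mutant's self-cleavage is also slim, so I will leave some uninhibited beside an identically purified, uninhibited catalytic serine-to-alanine mutant. That control should survive unless another protease is present. Tryptic peptides cut after Glu158 would support the proposed site.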